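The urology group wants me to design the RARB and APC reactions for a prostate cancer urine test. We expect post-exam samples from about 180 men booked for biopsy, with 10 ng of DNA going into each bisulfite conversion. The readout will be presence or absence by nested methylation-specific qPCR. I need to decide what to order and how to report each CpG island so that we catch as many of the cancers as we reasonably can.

My instinct is one good assay per island, but that would leave cancers undetected. In this kind of urine DNA, assays on different regions and strands of one island often detect substantially different men. Some pairs are nearly redundant, but I cannot assume mine will be, even after a rectal exam.

So each island needs a forward-strand assay and a reverse-strand assay on different regions, with outer primers under 200 bp apart. I will call the island positive when either amplifies and keep the stronger signal. Requiring both would discard exactly the men I am trying to add.

Against the better assay alone, I expect a few to about 25 percentage points more sensitivity per island. I must also tell the urologists to budget for more positives among biopsy-negative men. Specificity falls by up to about 20 points, usually much less, and the gain usually exceeds the loss.

I will order four nested assays and report two results per man, one for RARB and one for APC, each counted once.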